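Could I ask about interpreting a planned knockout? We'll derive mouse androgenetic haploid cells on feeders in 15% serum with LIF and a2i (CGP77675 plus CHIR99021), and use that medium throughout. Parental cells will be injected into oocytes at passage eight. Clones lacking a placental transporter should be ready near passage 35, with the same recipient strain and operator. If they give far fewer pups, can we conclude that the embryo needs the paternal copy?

Your two groups would differ in how long they have lived in the medium that established them. Conditions that get a culture going can slowly erode information that the cells inherited, so an early control may no longer represent the cells that you eventually edit.

For these cells, the information is paternal methylation at the H19 and IG differentially methylated regions. In serum plus a2i it declines with passage, and birth rates fall too. Serum is the likely culprit, although the evidence doesn't isolate it from other medium components. Your knockouts could therefore give fewer pups even if the transporter were irrelevant, and the comparison wouldn't support your conclusion.

Keep 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF present from the day you plate blastocysts, but limit serum to the outgrowth and first one or two passages. It is needed that long because outgrowths begun serum-free fail to passage. Then transfer permanently to serum-free N2B27, still on feeders. Since even good lines are mixtures, bisulfite-sequence both regions in every clone, and compare highly methylated knockouts with equally methylated unedited clones of similar passage.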